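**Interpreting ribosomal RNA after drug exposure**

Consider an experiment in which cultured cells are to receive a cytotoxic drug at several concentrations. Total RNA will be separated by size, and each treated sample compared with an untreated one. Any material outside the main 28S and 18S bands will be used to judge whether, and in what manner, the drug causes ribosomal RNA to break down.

Band shape alone cannot establish a mechanism. Clean A2780 cells treated with doxorubicin yield a smear, easily mistaken for careless handling, whereas Mycoplasma-infected ones yield a few sharp bands, easily mistaken for drug-specific cleavage. Although this effect is established only in that system, testing costs little and belongs in every such experiment.

Test the culture that provided the RNA by Mycoplasma PCR, using positive and negative controls. If it is negative, proceed to interpretation. Otherwise, repeat with never-infected cells, or antibiotic-cured cells confirmed negative, and interpret their pattern instead.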